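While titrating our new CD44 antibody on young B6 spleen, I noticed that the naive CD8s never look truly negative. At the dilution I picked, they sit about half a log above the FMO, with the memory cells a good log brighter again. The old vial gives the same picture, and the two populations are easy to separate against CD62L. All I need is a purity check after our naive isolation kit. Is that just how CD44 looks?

Yes, that's just how CD44 looks. Naive B6 CD8s are CD44 low rather than negative, so half a log above the FMO, with memory cells a log brighter, is a good stain. Keep your dilution.

For the purity check:

- Set the CD44 boundary in the valley between the two populations using unenriched spleen, because an FMO gate would exclude real naive cells.
- Save a little of each input and stain it alongside the product at a similar cell number, since the product will have too few memory cells to show that valley.
- Report CD8 positive, CD44 low, CD62L high cells as a percentage of all live singlets, so non-CD8 contaminants count too. Around 90 to 95% is typical.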